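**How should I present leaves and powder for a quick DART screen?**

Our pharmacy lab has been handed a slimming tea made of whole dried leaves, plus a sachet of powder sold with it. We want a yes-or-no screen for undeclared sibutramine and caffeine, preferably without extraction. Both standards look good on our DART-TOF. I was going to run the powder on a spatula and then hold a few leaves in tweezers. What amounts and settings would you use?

Run both inside filter-paper cones. Powder on a spatula can blow into the inlet and make your tea look adulterated afterwards. Swapping the order won't solve that, because bare dried leaves can also char and drop particles into the interface. Paper keeps either material in place, and the desorbed drugs pass through it.

1. Wear gloves. For each sample, fold a fresh 7 cm disc of 80 g/m² qualitative cellulose filter paper in half twice.
2. Open the cone and put either 20 mg of powder or 10 mg of leaf at the very bottom.
3. Clamp it shut, skipping glue and staples. A printed plastic frame with an open window works. An ordinary clamp is untested, so check it with blanks.
4. Set a 3 cm gap from outlet to inlet and centre the filled tip on the gas axis. Keep the holder clear of the stream, and use a height stop for repeatability.
5. Select positive mode and 3 L/min helium. Try 200 °C with a 350 V grid for powder, and 350 °C with a 50 V grid for leaf, allowing 30 seconds each.
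6. Before the samples, record an empty mounted cone under both conditions. Peaks around m/z 114.091, 149.023 and 279.159 are common room background.
7. Run a representative sample in triplicate, spiked if necessary. Adjust height and temperature until your weaker target always beats a signal-to-noise ratio of 3. Going over 400 °C or one minute can damage the paper and its contents.
8. After any big hit, run another blank, look for particles at the interface and check the cone for scorching.

Expect weak ions to suffer somewhat, sometimes falling to around a third of their bare signal-to-noise. The settings come from a single instrument and aren't proven optima, which is why step 7 matters. A negative won't exclude traces, so use extraction and LC-MS/MS if you need low limits or a dose.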